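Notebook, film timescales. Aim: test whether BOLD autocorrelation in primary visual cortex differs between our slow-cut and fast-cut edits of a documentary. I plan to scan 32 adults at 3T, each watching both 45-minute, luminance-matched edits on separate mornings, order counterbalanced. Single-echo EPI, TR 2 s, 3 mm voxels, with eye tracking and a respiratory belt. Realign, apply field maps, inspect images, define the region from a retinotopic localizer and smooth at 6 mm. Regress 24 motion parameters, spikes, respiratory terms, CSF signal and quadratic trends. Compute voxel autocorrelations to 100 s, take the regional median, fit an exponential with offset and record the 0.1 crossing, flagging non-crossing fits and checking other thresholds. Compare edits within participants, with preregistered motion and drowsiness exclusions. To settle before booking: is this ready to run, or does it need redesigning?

Picture a participant half an hour into the slow edit. They are warm, lying still and perhaps less engaged than during the fast version. If they grow sleepy, their eyes close, their breathing changes and large, slow BOLD fluctuations appear in visual cortex, which could mimic a longer timescale. However, we have eye tracking, respiratory regressors and preregistered drowsiness exclusions aimed at exactly that. On the second morning they already know the story, but counterbalancing spreads that familiarity across both edits.

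Now consider a voxel over those 45 minutes. The scanner warms and the head settles, adding drift that could hold the autocorrelation above 0.1. Quadratic trends and motion terms remove much of this, and the fitted offset accommodates a remaining plateau. A plateau near the threshold could still destabilise the crossing, but we flag failures and check other thresholds. An aggressive high-pass filter could remove the slow, film-driven responses we want to compare, so I would not add one.

Do we have enough signal? Each run gives 1,350 volumes and lasts 27 times our longest lag, so bias from finite duration and regression should be modest and similar between edits. Smoothing at 6 mm mixes in some neighbouring visual cortex, but does so on both mornings, and the regional median limits the influence of border voxels. The blood response blurs rapid events, so we may miss subsecond neural differences, but our question concerns BOLD itself. Finally, each cut provokes a visual transient and eye movements even with luminance matched. Those are part of the edit's effect, and we are not claiming to measure an intrinsic property of the neurons.

I would book the scans and run this as planned. Some risk from subtle arousal differences remains, but I am reasonably confident that the existing controls are proportionate and that the design can test whether BOLD autocorrelation differs between these two edits.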